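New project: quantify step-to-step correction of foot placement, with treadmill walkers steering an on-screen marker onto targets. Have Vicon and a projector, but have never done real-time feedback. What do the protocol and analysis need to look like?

I'd build it around small, random shifts of the displayed foot position, and measure how much of each shift is undone on later steps. Natural errors alone mislead, because uncorrected noise also looks like correction.

1. Stream heel, toe and pelvis markers at 100 Hz or more through the Vicon DataStream SDK to Python, MATLAB or Unity. Rigid foot clusters help prevent label swaps. Log the Vicon frame number with everything displayed.

2. Measure motion-to-screen delay by filming foot and screen together at 240 frames per second. Aim for under about 50 ms, keeping filtering light and projector processing off.

3. Detect heel strike from force plates if available, or otherwise from the heel's peak forward position relative to the pelvis. Define placement relative to the other foot, so drifting along the belt doesn't count as error.

4. Show only the landing position for between-step correction. A continuous marker is better for studying steering during swing, but lets people fix errors before landing. Start with one dimension, such as step length.

5. Use a harness, no handrails and a fixed comfortable speed, typically 1.0 to 1.3 m/s. Allow six minutes of familiarization, record two minutes of baseline to center the targets, then give a few minutes of feedback practice.

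6. Run about four five-minute blocks with rests, each giving roughly 250 strides. Keep one unperturbed. In the others, shift feedback independently on each step, with an SD near baseline variability, around 1 to 2 cm.

7. Regress placement on the shifts from the previous four to six steps, using a mixed model with participant slopes. The negated coefficients give the fraction corrected, with odd lags for the opposite leg and even lags for the same leg. For width, add pelvis position and velocity in a secondary model, since balance drives much of lateral placement.

Pilot on three or four people, and check that your analysis recovers known gains from simulated data before setting the sample size.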